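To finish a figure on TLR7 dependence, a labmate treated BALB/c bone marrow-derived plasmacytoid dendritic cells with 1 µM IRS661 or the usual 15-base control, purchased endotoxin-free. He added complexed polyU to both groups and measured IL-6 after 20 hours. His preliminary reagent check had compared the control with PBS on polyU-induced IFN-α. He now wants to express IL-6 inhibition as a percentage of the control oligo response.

The preliminary check cannot validate his denominator. This control can leave agonist-driven IFN-α almost unchanged while increasing IL-6, and it can induce both cytokines without agonist. His calculation could therefore credit IRS661 with removing IL-6 that the control added. Endotoxin-free material can behave this way too. The evidence comes from one laboratory, so he should check his own cells.

I would repeat the experiment with a fully phosphorothioated 20-mer scramble of IRS661 that lacks the 5′ inhibitory motif, CpGs and guanine runs. He should run PBS, scramble and IRS661, with both oligos at 1 µM, in medium alone, with transfection reagent and with complexed polyU. Every well needs both IL-6 and IFN-α measurements. Adding the old control would show whether it is active in his hands.

The scramble passes if, across independent cultures, it stays at baseline without polyU and matches PBS with it. He can then subtract the unstimulated PBS baseline and calculate 1 − (IRS661 response / PBS response). Substituting the scramble as the denominator should give essentially the same answer.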